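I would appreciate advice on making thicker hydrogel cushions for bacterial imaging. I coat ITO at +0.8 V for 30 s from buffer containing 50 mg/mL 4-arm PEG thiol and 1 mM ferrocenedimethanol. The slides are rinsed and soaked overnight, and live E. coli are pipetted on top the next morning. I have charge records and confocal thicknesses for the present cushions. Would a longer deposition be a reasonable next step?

Yes, try depositing for longer. Extra time becomes ineffective when live cells share the deposition solution with too little mediator, below about 2 mM for E. coli. They probably reduce the oxidized mediator before it can crosslink thiols, so current flows with little gel growth. Your bacteria arrive the day after the gel forms and cannot compete during deposition. That threshold therefore gives you no reason to change your recipe.

Keep the mediator at 1 mM, with the same potential and electrode area. Include about 0.1% fluorescently labeled PEG, and prepare replicate slides at 30, 60, 90 and 120 s. Calculate each slide's charge as Q = ∫I dt. Rinse and soak them as usual, so that swelling is comparable, and measure thickness from confocal stacks.

Plot thickness against charge and interpolate to the cushion you want. Expect growth to slow, so doubling the time may give less than double the thickness. Confirm your chosen setting on a fresh slide, then add bacteria on your normal schedule.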